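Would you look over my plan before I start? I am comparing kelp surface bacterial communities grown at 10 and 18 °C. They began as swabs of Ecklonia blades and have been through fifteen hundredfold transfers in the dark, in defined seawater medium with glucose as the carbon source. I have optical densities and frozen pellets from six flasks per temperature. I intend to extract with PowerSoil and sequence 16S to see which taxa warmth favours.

Go ahead with PowerSoil. Swabs and bead beating cause trouble when seaweed material enters the extraction, bringing chloroplast DNA that competes for reads and, with kelp, inhibitory alginate. Your repeated transfers in dark glucose medium have diluted both away. A biofilm wash and clearing spin would have no host material to remove and could discard clumped bacteria.

Resuspend each pellet in the kit's bead solution, using the optical densities to load similar amounts of biomass. Beat every tube for the same time and finish according to the manufacturer's instructions. Mix the two temperatures within each extraction batch, and include a reagent blank and uninoculated medium.

Measure the DNA by fluorometry, amplify equal inputs with your normal primers, and sequence all libraries together. After quality filtering and checking the controls, compare composition between temperatures with each independently maintained flask as a replicate. Correct for multiple testing when examining individual taxa.

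Report the changes as relative abundances within cultured communities, since the medium will have selected a subset of the bacteria on the original blades.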